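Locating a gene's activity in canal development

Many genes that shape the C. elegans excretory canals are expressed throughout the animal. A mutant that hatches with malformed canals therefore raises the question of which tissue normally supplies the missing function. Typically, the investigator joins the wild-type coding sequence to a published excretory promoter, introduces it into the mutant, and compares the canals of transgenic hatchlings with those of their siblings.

Verify the promoter at the stage when the gene acts before interpreting any rescue. Canal outgrowth starts in embryos, where the supposedly specific pgp-12 and glt-3 reporters also label other tissues. Rescue with these drivers thus fits cell autonomy but cannot prove it. How often this misleads is unknown.

Examine whole embryos carrying a reporter of the identical fragment, preferably at the same copy number, throughout the relevant period. If expression is broader than intended, substitute the 785 bp preceding the T28H11.8 start codon. Its activity has been seen only in the excretory cell, starting in threefold embryos. That may be too late for lumen initiation, so negative results are inconclusive.

Rescue tests sufficiency. To test necessity, fuse the ZF1 degron to the endogenous protein, supply ZIF-1 from the validated driver, and confirm loss from the target cell alone. Early embryonic somatic cells have their own ZIF-1, so always score hatching and canals in tagged animals lacking the driver, alongside driver-only controls. Proteins required at that early stage call for the zif-1(gk117) background.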